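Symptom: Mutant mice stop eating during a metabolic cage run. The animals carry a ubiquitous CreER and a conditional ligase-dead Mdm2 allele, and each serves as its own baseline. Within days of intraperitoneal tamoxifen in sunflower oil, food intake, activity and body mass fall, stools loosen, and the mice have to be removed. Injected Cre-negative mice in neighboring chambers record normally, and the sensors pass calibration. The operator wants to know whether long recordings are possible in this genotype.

Likely cause: The induction procedure may be injuring the intestine. An abdominal oil bolus is thought to stress the gut just as p53 builds up. Neither baseline recordings nor injected controls can reveal this, because neither combines the active allele with the injection.

Remedy: Induce a small fresh group subcutaneously, with protocol approval, keeping the dose unchanged. Mice above 20 g receive 3 mg on the first day and 2 mg on each of the next three. Use a different spot on the back each time and check that the oil stays in. Weigh by hand daily and retain your humane endpoints.

Verification: Check intestinal histology 5 and 10 days after dosing starts. Show by allele-specific PCR and p53 staining that switching matches that in the sick animals, since weak induction would also restore feeding. Recheck switching when recording ends. Healthy mice with equal recombination implicate the route, and longer runs can proceed.

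Caution: Support for this remedy comes from few animals, and the roles of oil, local drug exposure and absorption rate are unresolved. It will not rescue a complete Mdm2 deletion.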